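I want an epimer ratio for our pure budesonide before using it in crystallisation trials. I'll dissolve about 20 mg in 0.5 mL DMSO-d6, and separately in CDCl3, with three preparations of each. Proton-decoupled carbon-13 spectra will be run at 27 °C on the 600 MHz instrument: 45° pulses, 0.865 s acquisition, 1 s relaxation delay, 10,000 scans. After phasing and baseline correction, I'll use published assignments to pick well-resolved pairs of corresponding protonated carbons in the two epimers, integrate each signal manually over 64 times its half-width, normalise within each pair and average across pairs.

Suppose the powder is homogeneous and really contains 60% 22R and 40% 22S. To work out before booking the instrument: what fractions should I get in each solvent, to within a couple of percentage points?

Each carbon receives a 45° pulse every 1.865 seconds for about 5.2 hours. It settles into a steady state set by relaxation and nuclear Overhauser enhancement, so unequal responses between epimers could bias the ratio. Moving 60% to 62%, however, requires a response difference of about 9%. Protonated steroid carbons typically relax in roughly a second or less and recover almost fully between these pulses. Mobile side-chain carbons recover less, but their counterparts in the other epimer have the same attached protons and nearly identical motion. Saturation and enhancement therefore largely cancel within each pair. More viscous DMSO slows tumbling for both epimers alike, leaving a likely bias of roughly a percentage point or less.

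The molecules must also retain their configuration while waiting and during acquisition. Inverting C22 requires opening the cyclic acetal, which needs appreciable acid catalysis. Neither DMSO-d6 nor fresh CDCl3 should cause meaningful interconversion over hours at 27 °C, and both dissolve this loading, so neither epimer is selectively left as solid.

The expected result is about 60% 22R and 40% 22S in both solvents, within a couple of percentage points.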